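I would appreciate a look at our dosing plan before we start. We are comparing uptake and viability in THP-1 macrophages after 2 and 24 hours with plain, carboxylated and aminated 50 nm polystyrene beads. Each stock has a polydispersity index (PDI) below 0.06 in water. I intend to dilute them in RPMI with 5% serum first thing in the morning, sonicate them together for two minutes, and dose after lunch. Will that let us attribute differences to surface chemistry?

The shared sonication step is your biggest risk. It can leave plain and carboxylated beads dispersed while aggregating aminated ones, changing their delivered dose. Your stocks have little to break up, and vortexed aminated beads can remain largely single initially, although medium nearly neutralises their zeta potential.

1. Check your own lots, since evidence across suppliers is lacking. Prepare each in exposure medium, then compare a vortexed aliquot with a sonicated one by immediate light scattering, including a medium blank.
2. Abandon sonication wherever it alone adds width or larger peaks. Troubleshoot medium, concentration and stock if both aliquots fail.
3. Use the least forceful treatment that reliably gives a main peak near bead size and a PDI around 0.2 or below. Aim for matching dispersions, even with different treatments.
4. Confirm mostly individual beads by electron microscopy.
5. Move aminated bead preparation to just before dosing. Remeasure every type after 24 hours at 37°C, because aminated beads can gradually form small aggregates anyway. Your late comparison may therefore include a clustering effect.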